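A virologist using a fluorescent reporter virus naturally assumes that a dark cell is uninfected. But with a virus that fuses and kills cells, the most advanced infections can go dark while still attached. You find them only by looking for clusters of stained nuclei.

A haematologist may likewise trust an analyser that recognises neutrophils by the enzyme myeloperoxidase. Yet merely isolating these cells makes them release some of it, and the machine files the pale ones under monocytes. Their shape on a slide reveals what they are.

In each case, what happened to the cell took away the signal used to classify it. Keep that in mind for this plan.

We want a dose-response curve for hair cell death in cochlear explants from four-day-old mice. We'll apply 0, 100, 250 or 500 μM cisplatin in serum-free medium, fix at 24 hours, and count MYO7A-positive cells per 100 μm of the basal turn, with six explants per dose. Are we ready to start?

Not yet. Cisplatin is our insult, and MYO7A corresponds to the fluorescence or the enzyme. Since we would call an unstained cell missing, we would overstate death and draw a convincingly steep curve.

What neither comparison could tell you is that real loss rises up to about 250 μM and then nearly disappears at 500 μM. There, the hair cells remain intact with MYO7A barely detectable, probably because protein synthesis is inhibited. Unlike the dying infected cells, they regain almost all their signal after 24 hours without drug.

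At moderate doses, though, fading can precede real death, so dimness settles nothing. Stain every explant with phalloidin, a nuclear dye and an antibody to cleaved caspase-3 as well. Tally cells with fragmented nuclei or caspase signal as dying, checking their layer in side views. Build your curve from bundles or cuticular plates above intact nuclei, without requiring MYO7A.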